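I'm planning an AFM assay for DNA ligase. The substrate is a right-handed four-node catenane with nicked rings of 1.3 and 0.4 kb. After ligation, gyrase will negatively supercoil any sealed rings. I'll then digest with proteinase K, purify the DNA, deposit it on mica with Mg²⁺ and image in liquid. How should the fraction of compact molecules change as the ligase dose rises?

Bound enzyme masquerading as bunched DNA is the obvious concern, but your digestion and cleanup deal with that. More important is that two things bend these molecules in opposite senses, and you will view them after a treatment that largely suppresses one. An influence that dominates in the tube may then do little more than cancel its rival, so that specimens with both look less distorted than specimens with just one.

Your two influences are supercoiling and the link itself. Small negatively supercoiled DNA loses most of its plectonemic crossings on Mg²⁺ mica, as the linking deficit can move into twist. Right-handed interlinking contributes positive writhe. This probably lets a nicked large ring curl into a loop with the small ring around it, whereas negative supercoiling works against the curl. If you equated product with compactness, an active ligase would appear to be useless, or even contaminated with nuclease.

Expect the clustered fraction to fall as the dose rises if the large ring ends up underwound by only about four turns; gyrase can go well beyond that and might leave enough plectonemes to change the trend, so limit that reaction and check its extent on a chloroquine gel. With this catenane and surface, nicked molecules favour clustered crossings and supercoiled ones favour open shapes. These are population preferences, so don't label individual molecules as sealed or unsealed.

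Anchor the assay with fully nicked and fully supercoiled catenanes, verified on a gel, and image an unlinked plasmid in both states to see how much writhe your buffer preserves. Score by the number of crossing regions and the branches leaving each, allowing taut, bow-tie and unclassified forms as well as open and clustered ones. Do this before rejecting anything as untraceable, or you will preferentially throw away unreacted substrate.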